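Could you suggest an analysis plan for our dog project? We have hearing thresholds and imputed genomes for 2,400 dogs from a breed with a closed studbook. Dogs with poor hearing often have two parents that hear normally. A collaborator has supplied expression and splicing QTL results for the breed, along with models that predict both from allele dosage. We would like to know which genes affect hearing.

Unaffected parents suggest recessive alleles, whose signal an additive GWAS dilutes. Alongside your additive mixed model, run scans coding reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and 0/0/1. Keep each variant's better recessive result, reversing the sign for 1/0/0. Where recessive peaks are stronger, give those statistics, unthresholded, to both S-PrediXcan and colocalization. Your dosage models remain usable, because an allele can shift splicing with each copy yet damage hearing only in homozygotes. Gene P values will be approximate, so check for inflation away from peaks and require PP.H4 above 0.8.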